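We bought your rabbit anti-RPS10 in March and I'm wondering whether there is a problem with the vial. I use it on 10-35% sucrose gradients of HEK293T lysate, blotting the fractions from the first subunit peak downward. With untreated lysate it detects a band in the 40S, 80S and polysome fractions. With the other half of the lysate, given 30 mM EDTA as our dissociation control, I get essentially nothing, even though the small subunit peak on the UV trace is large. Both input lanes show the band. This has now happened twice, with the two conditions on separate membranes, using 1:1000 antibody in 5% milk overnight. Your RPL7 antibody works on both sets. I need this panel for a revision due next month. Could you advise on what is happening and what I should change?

The vial is very likely fine, since it detects RPS10 in both inputs and the untreated fractions. In human lysate, 30 mM EDTA can strip essentially all the RPS10 from the small subunit, so yours is most likely in the top fractions that you haven't blotted. Removing magnesium loosens rRNA folding and releases some proteins, while the rRNA still gives a large UV peak. RPL7 would not report on this.

I would check the following:

- Blot every fraction from the very top, including the loading zone, using leftovers if you have them. Full-length RPS10 in light fractions lacking 18S rRNA would confirm release in your samples.
- Locate the subunits in each condition by their 18S and 28S rRNA. EDTA-treated subunits sediment more slowly, so the peak you are calling 40S could be the large subunit, particularly if it contains RPL7.
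- Run key fractions from both conditions on one 0.2 µm membrane and stain with Ponceau to exclude recovery or transfer losses. Your antibody conditions can stay the same.

For the revision, the quickest solution is to keep RPS10 for the untreated gradient and mark the small subunit after EDTA with 18S rRNA. Another protein, such as RPS6, will do only once you have shown that it follows 18S in your buffer, since others may come off too. If you need RPS10 itself, try dissociating with 1 mM puromycin and 500 mM KCl in 2 mM MgCl2 for 15 minutes at 37°C, with no cycloheximide and matching gradient salts, and check that it stays with 18S.

If the band is missing from the top fractions too, please send us the lot number, traces and uncropped blots.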